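When a molecule disappears, must something living have consumed it? Beetles fed a plant defence compound excrete a nitrogen-bearing product that sheds its amino group unaided while chemists purify it. Examine only the purified material, and you might go hunting for an enzyme to explain the change. Any mixture that stays reactive during handling can have its chemistry attributed to an organism.

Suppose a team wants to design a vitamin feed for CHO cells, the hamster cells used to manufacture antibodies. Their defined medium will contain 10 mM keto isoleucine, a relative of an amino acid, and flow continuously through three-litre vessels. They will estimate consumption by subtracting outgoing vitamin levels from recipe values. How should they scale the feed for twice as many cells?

Here the medium is the mixture being handled, and the cells stand where the beetles did. Whatever decays on the way in will be scored as appetite. Doubling that figure would overstate the need, because loss in the bottle doesn't double with cell number.

The known casualty is riboflavin, or vitamin B2. Keto isoleucine can remove more than half from fresh medium, although the estimate is rough and the mechanism unsettled. Before scaling anything, the team should measure riboflavin in the finished medium at the inlet, and in cell-free medium kept under vessel conditions. They should calculate consumption from that measured inlet, subtract chemical loss in the vessel, and double only what remains, allowing for decay separately.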